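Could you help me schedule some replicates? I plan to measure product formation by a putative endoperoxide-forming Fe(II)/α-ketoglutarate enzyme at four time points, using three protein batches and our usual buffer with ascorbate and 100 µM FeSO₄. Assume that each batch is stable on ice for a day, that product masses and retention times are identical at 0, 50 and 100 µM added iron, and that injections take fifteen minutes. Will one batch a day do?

Before counting tubes, I would ask whether anything in the mixture could remodel a delicate product, since replicates faithfully repeat an artifact. Supplementary iron can do that to an endoperoxide, probably by cleaving its O–O bond, leaving an isomer with the same mass.

If that were happening, though, one peak would give way to another as the iron went up. Your products are the same with none added as with 100 µM, so the supplement isn't changing what you measure.

Keep your usual buffer, iron included, and run one batch a day. Triplicates at four time points make twelve injections, or three hours plus blanks and standards. Average each day's triplicates, and treat the three batches as your independent replicates.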